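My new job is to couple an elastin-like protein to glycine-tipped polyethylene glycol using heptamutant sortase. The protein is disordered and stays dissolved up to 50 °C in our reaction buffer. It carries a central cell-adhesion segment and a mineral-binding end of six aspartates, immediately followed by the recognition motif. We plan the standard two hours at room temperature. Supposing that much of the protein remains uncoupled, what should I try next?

With an elastin-like material, everyone's first thought would be phase separation, but we will be working far below the temperature at which this one comes out of solution. What catches my attention is that two modules designed for separate jobs meet with nothing between them, and one is an enzyme's binding site. A site like that isn't necessarily independent of its surroundings. The adjacent residues come up against the enzyme too, and may interfere however freely the chain moves.

Here the mineral-binding aspartates sit just ahead of the motif. Acidic clusters in that position can slow sortase, possibly because the motif's leucine has more trouble settling into the hydrophobic pocket. That rests on very few proteins, so I can only suspect it in ours. Still, I could easily blame the bulky polymer and waste weeks trying other sizes while the fault lay in the protein.

My next move would be to separate the aspartates from the motif, since disorder doesn't make a spacer unnecessary. I'd make one version with a single glycine and another with ten residues of glycine and serine. With a 200-fold excess of triglycine at room temperature, the short design can exceed 90% conversion in four hours, and the long one can finish within 30 minutes. Our polymer may take longer, so I'd use it at its intended concentration, run both versions beside the original, and sample every half hour for four hours. If the junction is responsible, the spaced versions should couple faster, and I'd keep the shortest that meets our needs.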